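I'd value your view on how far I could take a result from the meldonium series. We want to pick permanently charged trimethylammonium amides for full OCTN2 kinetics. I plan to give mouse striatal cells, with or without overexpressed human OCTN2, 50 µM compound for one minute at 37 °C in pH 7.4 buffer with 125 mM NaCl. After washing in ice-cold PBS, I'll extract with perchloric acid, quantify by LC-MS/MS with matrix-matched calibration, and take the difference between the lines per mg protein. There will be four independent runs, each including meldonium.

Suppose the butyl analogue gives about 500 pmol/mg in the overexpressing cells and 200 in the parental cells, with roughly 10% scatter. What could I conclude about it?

The first thing to weigh is how much of the signal could be compound that sticks to the cells, survives the wash or enters passively. That could account for much of the parental 200 pmol/mg, alongside endogenous transport, but it should be similar in both lines and drop out on subtraction. To explain the extra 300, it would have to be two and a half times as large per mg protein in the overexpressing cells. That is unlikely with the same cell background and washing, especially for a small, permanently charged compound that crosses bilayers poorly. Assuming roughly 5 µL of cell water per mg, 500 pmol/mg also corresponds to about 100 µM inside, twice the bath concentration, which fits concentrative transport.

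The other question is whether one minute gives an initial rate. Uptake may already be curving, but that would understate the rate without creating a difference between the lines. The difference is also well clear of your scatter, with a standard error of roughly 30 pmol/mg over four runs.

You could conclude that the butyl analogue is an OCTN2 substrate, with net uptake of about 300 pmol/mg in the first minute at 50 µM, and that it deserves full kinetics. You can compare that with meldonium in the same runs, but one concentration cannot separate affinity from capacity or predict tissue uptake in vivo. For the kinetics, establish the linear time window, run the concentration series in both lines, and include excess L-carnitine as routine confirmation.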